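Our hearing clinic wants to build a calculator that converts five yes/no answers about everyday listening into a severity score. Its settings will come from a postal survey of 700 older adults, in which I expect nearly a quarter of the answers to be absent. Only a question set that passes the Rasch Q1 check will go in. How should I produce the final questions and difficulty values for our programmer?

Postal surveys acquire gaps as people miss lines or pass over awkward questions. Even when such gaps are wholly random, plugging this many with rounded Rasch predictions makes Q1 usually reject a sound set, so your calculator could lose good questions.

Calibrate on the returned answers alone, by marginal maximum likelihood, which keeps false alarms much nearer 5%. If Q1 rejects, retest after drawing missing answers at random, with P(yes) = 1/(1 + exp(difficulty − severity)). Remove a question only if its misfit remains, and send your programmer the difficulties estimated without imputation.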